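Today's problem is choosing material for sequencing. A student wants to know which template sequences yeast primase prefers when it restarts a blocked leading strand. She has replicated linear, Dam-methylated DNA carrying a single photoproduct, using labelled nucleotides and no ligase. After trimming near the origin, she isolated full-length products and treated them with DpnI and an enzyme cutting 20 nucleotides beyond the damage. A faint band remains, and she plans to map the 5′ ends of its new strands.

Before she maps anything, she needs to know whose ends they are. Lagging-strand daughters can survive that nearby cut, and each carries many Okazaki fragment ends. Her supposed restart preferences could largely describe ordinary lagging-strand priming. Cutting far downstream would not expose the mistake, because both kinds of daughter are duplex there.

She should place three different sites about 20, 50 and 85 nucleotides out, since restart gaps can extend beyond all three. She then digests aliquots with DpnI plus one, two or three enzymes, working outward, and runs native gels followed by a denaturing dimension.

The right material contains the stalled strand and a long restart strand, designed to differ in size, without fragments of a few hundred nucleotides. She takes the shortest window that achieves this, and checks that both long strands require damage and origin firing. The distances have only qualitative support from one system, so this calibration matters.

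Now she can sequence, remembering that her map will omit restarts that occur before the farthest site she cuts.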